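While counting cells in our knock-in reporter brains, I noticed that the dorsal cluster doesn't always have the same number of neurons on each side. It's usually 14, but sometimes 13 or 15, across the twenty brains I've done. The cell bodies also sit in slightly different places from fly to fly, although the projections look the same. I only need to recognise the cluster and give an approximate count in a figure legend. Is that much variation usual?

Yes, that's normal. Many fly neuron clusters differ by a cell or so between animals, and between the two sides of one brain, because neuron production and developmental cell death aren't perfectly fixed. An occasional faint cell or two touching cell bodies will add a little counting variation too.

Cell body position varies even more, since the somata get jostled in the rind during development and can shift during mounting. The projections are the better guide to identity, and yours are consistent. Twenty brains is plenty for your purpose.

For the figure, I'd do the following:

- Write something like "The reporter labels a dorsal cluster of approximately 14 neurons per hemisphere (range 13 to 15, n = 20 brains)."
- Identify the cluster by its general location and shared tract, and outline it in a representative brain with 14 cells.
- Give the sex and age of the flies, and say whether the image is a maximum projection, since overlapping cells can make readers count fewer than you report.

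There's no need to count more brains or add controls for this.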